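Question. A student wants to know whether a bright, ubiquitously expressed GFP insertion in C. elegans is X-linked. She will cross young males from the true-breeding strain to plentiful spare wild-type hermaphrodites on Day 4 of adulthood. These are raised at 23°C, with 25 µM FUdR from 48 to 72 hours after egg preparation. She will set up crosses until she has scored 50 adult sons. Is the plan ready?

Model answer. The mothers are old and have a history of drug treatment, and anything that changes reproductive output can distort a result based on offspring. Indeed, this brief FUdR exposure can, by an unknown route, leave mated Day 4 hermaphrodites more fertile than untreated ones. That is useful for recovering mutants, and would matter if she were measuring normal late fertility.

Her question, though, is which offspring inherit the marker, and she will score 50 however many each mother gives. Sons receive their single X from the mother and one set of autosomes from the father. Larger broods cannot change that.

The plan can run without an untreated comparison. Fluorescent sons indicate an autosomal insertion, while dark sons with fluorescent sisters indicate X-linkage.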